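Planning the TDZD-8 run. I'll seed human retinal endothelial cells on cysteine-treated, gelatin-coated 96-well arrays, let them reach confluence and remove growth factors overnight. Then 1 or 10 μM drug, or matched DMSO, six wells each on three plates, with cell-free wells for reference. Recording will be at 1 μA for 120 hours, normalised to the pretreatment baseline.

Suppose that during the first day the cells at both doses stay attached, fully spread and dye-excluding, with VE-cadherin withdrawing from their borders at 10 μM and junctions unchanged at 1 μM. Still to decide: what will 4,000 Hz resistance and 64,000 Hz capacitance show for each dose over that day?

Let's sketch where the current goes. Impedance sensing was developed on adherent cells covering gold electrodes, and relies on intact, insulating membranes. At 4,000 Hz, much of the current passes beneath and between cells, so resistance responds to junctions. At 64,000 Hz, it mostly couples through them, so capacitance tracks coverage. Retinal endothelium is leakier than tight epithelium, but a confluent layer gives enough resistance above the cell-free wells for this to work.

Could a resistance drop simply mean that cells are dying? That would require membrane failure, rounding or detachment, and our cells remain spread, attached and dye-excluding. We can dismiss it for the first day, though not automatically for all 120 hours.

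Could the cysteine coating consume TDZD-8, which can react with thiols? It is only a monolayer on a small electrode area, with its sulfur bound to gold. The junctional change also tells us that active drug reaches the cells at 10 μM.

So at 10 μM, we expect resistance to fall below DMSO as VE-cadherin withdraws, while staying above the cell-free level. Capacitance should stay low and close to control, with at most a slight rise from widened clefts. At 1 μM, both traces should follow DMSO, including any brief disturbance from dosing. Falling resistance with steady capacitance at the higher dose would mean a loosened barrier between living cells that still cover the electrode.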